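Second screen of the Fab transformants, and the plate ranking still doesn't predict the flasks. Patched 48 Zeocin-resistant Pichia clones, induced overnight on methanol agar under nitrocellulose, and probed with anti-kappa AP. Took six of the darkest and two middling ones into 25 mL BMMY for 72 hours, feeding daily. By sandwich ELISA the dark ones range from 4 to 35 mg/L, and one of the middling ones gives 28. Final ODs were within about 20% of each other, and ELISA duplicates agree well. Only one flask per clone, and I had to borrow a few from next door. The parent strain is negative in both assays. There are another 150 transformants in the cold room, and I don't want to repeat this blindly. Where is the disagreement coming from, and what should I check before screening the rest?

My best bet is that the assays measure different things. Anti-kappa detects free light chain and its dimers, which Pichia secretes readily, while your ELISA, assuming one antibody recognizes the heavy chain, measures assembled Fab. A clone making plenty of light chain and little heavy chain will look excellent on the plate.

Next comes the blot's limited range. Overnight capture can saturate, and darkness reflects patch size as well as secretion. The borrowed flasks are third: different baffles, sizes or closures change aeration and methanol loss. Similar ODs make that a less likely explanation for a ninefold spread, but your ELISA duplicates say nothing about variation between cultures.

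Start by running the eight supernatants on a nonreducing Western, probing duplicates with anti-kappa and anti-CH1, or an antibody to a heavy-chain tag. Free light chain runs near 25 kDa, but its dimer runs close to Fab at 45 to 50 kDa, so you need both probes. Strong kappa with little heavy chain in the dark, low-titer clones would confirm it, and the fix is to screen for heavy chain, which is poorly secreted alone.

If the chains track together, regrow the 4, 28 and 35 mg/L clones in triplicate in matching flasks, and blot tenfold dilutions of OD-matched spots with two to four hours of capture. Shifting titers point to the cultures, while stable titers put the blame on the plate. Read the ELISA at two or three dilutions too, since free light chain can compete for a kappa capture antibody and make Fab read low.

For the remaining 150, I'd go straight to ELISA from two deep-well blocks, using 0.5 mL cultures induced for 48 to 72 hours, with the parent and those three clones in each block. Without a suitable shaker, use an anti-CH1 blot to discard the weak clones first. Confirm the best six in replicate flasks, and include your other 40 original clones if you can, since the first ranking may have missed good ones.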